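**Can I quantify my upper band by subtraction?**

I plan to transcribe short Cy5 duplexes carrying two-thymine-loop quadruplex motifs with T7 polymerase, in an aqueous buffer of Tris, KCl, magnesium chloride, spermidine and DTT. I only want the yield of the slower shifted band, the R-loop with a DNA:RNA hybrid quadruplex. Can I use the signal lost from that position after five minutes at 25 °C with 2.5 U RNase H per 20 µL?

Yes. Subtraction undercounts the faster R-loop, whose short-loop DNA quadruplex form partly survives mild digestion. You're measuring only the slower band, which that digest removes completely on these templates. Some hybrid quadruplexes formed in 30% DMSO do survive, but your buffer has none.

Results vary among labs, so glance at the treated lane to confirm that the position is empty. Then express the slower band as a percentage of total DNA signal in each lane, subtract treated from untreated, and report that as your hybrid-quadruplex R-loop yield.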